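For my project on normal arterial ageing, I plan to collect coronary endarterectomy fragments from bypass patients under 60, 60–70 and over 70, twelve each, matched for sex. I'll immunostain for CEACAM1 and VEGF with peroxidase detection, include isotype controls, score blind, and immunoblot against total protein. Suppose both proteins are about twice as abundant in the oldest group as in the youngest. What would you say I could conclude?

I first ask what the surgeon actually removes. Comparing arterial staining across ages assumes an intact, reasonably healthy wall, with the same layers in every specimen. A coronary endarterectomy yields the obstructing plaque core, with thickened intima and some inner media, from a severely and usually diffusely diseased vessel. The outer wall stays in the patient, and the endothelium is often damaged.

Could disease alone give a twofold difference? I think it easily could. VEGF is made by macrophages and smooth muscle cells in hypoxic, inflamed plaque, while CEACAM1 occurs on new microvessels and leukocytes. These components can vary severalfold between lesions. Having disease in every group does not cancel the problem, because older patients may have longer-standing lesions, while those needing surgery before 60 are enriched for aggressive disease and its risk factors.

I also doubt that total protein provides a comparable denominator. It works well for similarly cellular tissues, whereas plaques contain variable amounts of collagen, necrotic debris and trapped plasma. Isotype controls and blind scoring cannot correct for that.

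I would conclude only that both proteins are more abundant in coronary plaque removed from older bypass patients. The result would not show that they rise with normal ageing. For that, I would use donor or promptly collected autopsy coronaries across ages, screened histologically for plaque and scored by layer. Spare internal mammary artery is a practical, relatively plaque-resistant alternative, although it still comes from patients with vascular disease. If you keep the fragments, reframe the project around atherosclerosis and add macrophage, neutrophil and endothelial markers.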